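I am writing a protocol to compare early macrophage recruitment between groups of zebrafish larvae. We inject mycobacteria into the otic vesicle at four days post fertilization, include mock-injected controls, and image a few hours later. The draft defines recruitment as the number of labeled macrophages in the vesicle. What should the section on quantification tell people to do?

Count macrophages in the surrounding tissue as well as in the vesicle, and report the sum. At four days, recruits enter less readily and linger outside, so your draft definition could conceal group differences. Before comparing groups, fix the outer boundary where macrophage densities in infected and mock-injected pilot wild types become equal. Record both compartments, then subtract each group's mean mock total from its mean infected total. This advice rests on qualitative imaging, so confirm the boundary in a few movies. For interior counts alone, inject on day three.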